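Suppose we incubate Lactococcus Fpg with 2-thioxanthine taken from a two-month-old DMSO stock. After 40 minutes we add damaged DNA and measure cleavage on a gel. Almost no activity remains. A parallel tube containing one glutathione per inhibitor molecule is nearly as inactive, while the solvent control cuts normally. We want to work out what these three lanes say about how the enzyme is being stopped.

Begin with what the tube contains. The pure thione is inactive at 400 µM, but in DMSO it can form a disulfide that attacks zinc-bound cysteines. If that oxidant stays roughly constant, intact fingers N disappear as dN/dt = −kN. Zinc released per enzyme is therefore

Z(t) = A(1 − exp(−kt)),

with A near one for a single finger.

Equimolar thiol cuts k by about half at best. Taking k = 0.1 per minute for illustration, 40 minutes destroys 98% of fingers without glutathione and 86% with it. Both lanes would look dead, so their similarity cannot exclude oxidation.

Three steps follow. Because k depends on disulfide content, check the stock by LC-MS and compare fresh, DMSO-free thione. Because endpoints saturate, measure k itself: follow 5 µM enzyme with 100 µM PAR, a zinc indicator, at 500 nm without EDTA, subtract blanks, calibrate with zinc sulfate and fit Z(t). Because thiols protect poorly, repeat with fivefold excess TCEP over compound.

The equation does not identify the chemistry, so confirm oxidation by non-reducing mass spectrometry. Evidence for release comes from concentrations well above inhibitory ones, so check that zinc and activity fall together under matched conditions.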